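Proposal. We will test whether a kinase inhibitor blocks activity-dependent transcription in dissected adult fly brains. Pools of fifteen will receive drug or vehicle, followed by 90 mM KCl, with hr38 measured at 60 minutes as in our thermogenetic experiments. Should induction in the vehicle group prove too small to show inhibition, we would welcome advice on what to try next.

Review. You have changed the stimulus but kept the clock. Whenever a slower process is judged on a faster one's schedule, delay reads as weakness. An enzyme injected into mouse brain ventricles, for instance, seems to have missed hippocampal neurons after one day, yet is there after two. Your vehicle group would likewise be sampled prematurely, and you could abandon a usable assay.

For unknown reasons, KCl induces these genes later than thermogenetic firing does, giving only about a 2.5-fold rise in hr38 at an hour. I would specify 90 minutes of continuous KCl from the outset, followed by immediate lysis. Include freshly dissected brains and 90-minute saline controls, with and without drug, and verify clear induction in vehicle before interpreting inhibition.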